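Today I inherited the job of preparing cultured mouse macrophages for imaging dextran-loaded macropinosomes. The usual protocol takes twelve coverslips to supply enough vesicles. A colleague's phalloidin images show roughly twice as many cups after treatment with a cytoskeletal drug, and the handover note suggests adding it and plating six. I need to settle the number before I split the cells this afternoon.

Plating six could leave me with half the vesicles I need. Phalloidin shows cups, and their number can double simply because each takes twice as long to close. The drug might also increase uptake, but these images cannot tell me that.

I will plate twelve, based on the untreated vesicle yield. I will also pulse treated and untreated cells with dextran in parallel, wash, and count filled vesicles over equal areas in three independent cultures. Only a gain in that count will justify using fewer coverslips next time.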